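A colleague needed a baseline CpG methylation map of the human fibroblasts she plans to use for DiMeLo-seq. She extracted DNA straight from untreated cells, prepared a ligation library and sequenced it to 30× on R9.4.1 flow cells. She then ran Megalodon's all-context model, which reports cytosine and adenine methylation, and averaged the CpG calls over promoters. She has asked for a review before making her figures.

A hasty rejection of her calls would blame a modification that her sample effectively lacks. Megalodon's all-context model loses CpG accuracy when enzymatically added 6mA disturbs the nearby current. Such reads need Nanopolish or nanoHiMe for CpGs, with 6mA called separately in roughly 50-bp windows. Her DNA, however, came straight from untreated human cells and never met an adenine methyltransferase. Megalodon performs well on that material. She should keep the calls, complete the usual coverage checks and plot her promoter averages.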